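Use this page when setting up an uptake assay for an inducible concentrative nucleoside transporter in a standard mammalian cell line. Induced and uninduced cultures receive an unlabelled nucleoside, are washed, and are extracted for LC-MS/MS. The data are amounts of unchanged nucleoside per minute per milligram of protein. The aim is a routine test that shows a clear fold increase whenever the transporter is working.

1. Compare no inhibitor, 50 nM nitrobenzylthioinosine (NBMPR) and 5 µM dipyridamole in both cultures. NBMPR blocks endogenous ENT1, while dipyridamole also blocks ENT2. Fuller blockade seems safer, but with uridine it can raise controls severalfold and shrink the ratio.
2. Include substrate-free blanks for every condition. Mass spectrometry detects the cells' own nucleosides, so a raised blank suggests they are being retained. This explanation remains untested.
3. Select by induced rate divided by uninduced rate, because the largest difference can accompany the poorest fold change. Keep blanks unsubtracted, as subtraction destabilises the denominator.
4. For uridine, begin with NBMPR and 10 µM substrate for 10 minutes. This tends to keep controls low, although omitting the inhibitor works almost as well.
5. Compare again whenever the substrate changes. Gemcitabine has negligible blanks and can do best with dipyridamole.
6. To quantify transport, calculate (induced rate − uninduced rate)/substrate concentration while uptake is linear.
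7. Derive acceptance limits from your own good batches, because this guidance rests on one cell system.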